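Isotope feeding is used to discover which molecules a cell makes for itself. In serum-grown trypanosomes, carbon-13 acetate enters sterols and fatty acids about equally, yet only the sterols look labelled. The much larger fatty acid pool probably dilutes its share beyond detection, so active synthesis appears absent.

Scoring plant disease carries a related risk. A resistance gene may suppress virus and yellowing but scarcely affect leaf curl, and a single grade for all symptoms then undersells it. In each case, something that changes is reported together with something that doesn't.

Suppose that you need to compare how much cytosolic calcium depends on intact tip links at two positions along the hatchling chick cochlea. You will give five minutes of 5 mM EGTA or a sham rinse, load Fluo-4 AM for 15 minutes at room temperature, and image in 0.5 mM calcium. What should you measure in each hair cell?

Any region that you choose adds several sources of light, and the constant ones mute the rest. Here the counterpart of the unlabelled fat and curled leaves is punctate fluorescence in the upper soma, probably organelle-trapped dye, which survives both this mild loading and the loss of transduction. Including it understates the fall, and unequal amounts could mimic a difference between positions. The trypanosome problem calls for another tracer, but these signals, like symptoms, can be scored apart. Use the lower half of the cell, where breaking tip links roughly halves fluorescence.

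1. Acquire unsaturated stacks through whole cells, and reslice along their long axes.
2. Plot bundle-to-base intensity in treated and sham cells at both positions, noting how deep the puncta reach.
3. Box from halfway down the soma to just inside the basal pole. If puncta intrude, lower the top edge by the same rule for all groups.
4. Divide each box's mean intensity by the sham mean for that position, and compare the ratios.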